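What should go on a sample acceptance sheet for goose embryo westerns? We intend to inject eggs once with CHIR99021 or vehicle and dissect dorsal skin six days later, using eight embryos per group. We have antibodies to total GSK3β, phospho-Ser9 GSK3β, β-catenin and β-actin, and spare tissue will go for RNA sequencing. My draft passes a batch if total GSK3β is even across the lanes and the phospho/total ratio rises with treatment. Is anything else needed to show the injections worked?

Replace both conditions, starting with the demand for even GSK3β, which could make you discard good batches. Although CHIR99021 is a kinase inhibitor, it also lowers the total GSK3β signal in embryonic goose skin from four to twelve days after one dose. Your harvest is inside that period. Whether the cells hold less protein or the skin contains a different mix of cells is unknown.

Don't make a fall compulsory either. The signal later recovers or, at a high dose, overshoots. Build your sheet this way.

1. Before fixing any rule, blot total GSK3β and β-catenin in replicate treated and vehicle embryos at your dose and six-day harvest.

2. Divide each band separately by β-actin from the same lane. Add a total-protein stain to check whether actin itself has shifted. Never use GSK3β as the loading control.

3. Try raised β-catenin as the pass criterion. GSK3 marks it for destruction, so inhibition lets it accumulate. Confirm that the treated values separate from the variation among your vehicle embryos.

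4. If that separation is unclear, blot LEF1 and c-Myc. These downstream proteins also rise in treated goose skin.

5. Report the normalized phospho-Ser9 and total bands alongside any ratio. If the total halves and the phospho band stays put, the ratio doubles without any extra phosphorylated protein. The ratio simply follows the phospho band only where the total holds steady. In any case, Ser9 should not decide acceptance, since this drug competes with ATP and does not need that phosphorylation to act.

6. Don't let the sequencing veto a batch. Wnt pathway enrichment can be missing even when the downstream proteins are raised.

Accept batches with comparable loading and a clear downstream protein response, and record total GSK3β as a result with no pass mark attached.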